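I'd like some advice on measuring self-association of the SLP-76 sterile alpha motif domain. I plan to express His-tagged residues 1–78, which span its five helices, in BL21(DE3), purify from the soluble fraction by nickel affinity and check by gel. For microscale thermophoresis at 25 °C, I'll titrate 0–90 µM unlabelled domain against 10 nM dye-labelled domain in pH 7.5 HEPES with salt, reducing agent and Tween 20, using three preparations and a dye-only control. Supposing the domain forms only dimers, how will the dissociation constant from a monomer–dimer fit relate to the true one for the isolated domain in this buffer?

Let's follow the protein from the cells to the fit. First, could we be purifying unfolded material that simply sticks together? Sterile alpha motifs generally fold independently, we have included all five helices, and we are taking the soluble fraction. A gel cannot prove folding, but a large unfolded fraction is unlikely. Even if 20% were inert, our constant would be only about 25% too high. Circular dichroism and size exclusion would be reasonable confirmation.

Next we label it, covalently so that the dye cannot move between His tags, and remove free dye. Tween limits losses to tubes and capillaries. The dye or tag could perturb the interface, but nothing here particularly suggests that they would.

Now we mix, and the tracer can be either a monomer or paired with an unlabelled subunit, since at 10 nM it will rarely meet another tracer. Does the titrant's own dimerisation hide partners and distort the answer? With Kd = M²/D, total subunit concentration is M + 2M²/Kd. A labelled–unlabelled pair has a twofold statistical advantage, so the tracer's bound fraction is 2M/(Kd + 2M). That is exactly the fraction of all subunits in dimers, and it reaches one half when total concentration equals Kd. The monomer–dimer model therefore already accounts for this.

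Finally, we need enough of the curve. At 90 µM, a Kd of 5 µM gives about 85% of subunits in dimers, whereas 30 µM gives only 67%, making the plateau less certain.

We should therefore expect the fitted constant to approximate the true one for the isolated domain in this buffer, with no factor-of-two correction. We should enter total concentrations as subunits, let the mixtures equilibrate and fit the upper plateau, accepting lower precision if Kd reaches tens of micromolar.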